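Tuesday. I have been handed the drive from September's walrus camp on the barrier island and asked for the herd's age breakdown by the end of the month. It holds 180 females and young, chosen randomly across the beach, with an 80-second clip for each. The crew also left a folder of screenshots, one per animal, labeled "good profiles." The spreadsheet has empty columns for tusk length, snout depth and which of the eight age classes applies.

I will scrub through every clip first and measure the frame where the tusk sits most nearly at right angles to the camera's view. Those screenshots are tempting, but I cannot reliably spot slight tilt without adjacent frames, and tilt shortens tusks, making animals seem younger.

I should allow for around a third of the eight-class labels depending on this choice. That is only a loose expectation, so I will compare some against their screenshots. Wherever a clip is unusable, I will fall back on the steadier 0–2, 3–5 and 6+ groups and flag probable underaging.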